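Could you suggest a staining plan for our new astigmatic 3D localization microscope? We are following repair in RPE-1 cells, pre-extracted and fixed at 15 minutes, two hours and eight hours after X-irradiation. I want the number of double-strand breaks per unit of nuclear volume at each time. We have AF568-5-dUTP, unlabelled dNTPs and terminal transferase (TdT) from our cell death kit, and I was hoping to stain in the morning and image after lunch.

The usual recipe, an hour of tailing with excess natural dNTPs, can leave breaks invisible. TdT appears to add natural nucleotides much faster than bulky fluorescent ones, so some ends acquire tails without any dye. Better axial resolution cannot recover those ends, so book the microscope for the next day.

Give each washed coverslip 100 µL of TdT buffer containing 50 µM AF568-5-dUTP, only 10 µM total dNTPs and about 4 µL of kit enzyme. Leave it for 12 hours at 37 °C in a dark, well-humidified box. The dye excess and the long incubation matter most. Follow with three PBS washes, a 30-minute block and any antibodies.

This recipe has only qualitative support, so first vary dNTP concentration and duration on spare coverslips from one time point. Choose conditions where background-subtracted counts plateau and an enzyme-free control stays low, then use them throughout. Since TdT also labels other free 3′ ends, confirm that irradiation raises overlap with Ku after correcting for chance. Report detected breaks per volume, because the absolute efficiency is unknown.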